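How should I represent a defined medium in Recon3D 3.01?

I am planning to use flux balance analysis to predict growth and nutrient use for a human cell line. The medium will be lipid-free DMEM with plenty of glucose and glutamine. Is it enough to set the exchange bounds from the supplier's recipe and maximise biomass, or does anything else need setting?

That will give you a growth rate, but it will depend on lipid your cells never receive. By default, a triglyceride sink runs as a source. Shut the sinks and demands and biomass drops to zero, however much glucose you offer, because the model has no route from its real acyl-CoAs to the generic acyl groups in its biomass lipids. Adding that route restores growth.

1. Shut every sink and demand, and permit uptake only of oxygen and the DMEM ingredients.
2. Add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The even split is an assumption, so the lipid fluxes it gives are of unknown accuracy.
3. Connect the Rtotal, Rtotal2 and Rtotal3 forms reversibly so that they behave as a single pool.
4. Check that all four donors can be synthesised, paying attention to which octadecadienoyl isomer you picked. A single blocked donor disables the pool.
5. Shut all uptake and make sure no ATP or carbon is produced.

Finally, reopen the medium, confirm growth, and use this repaired model for your predictions.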